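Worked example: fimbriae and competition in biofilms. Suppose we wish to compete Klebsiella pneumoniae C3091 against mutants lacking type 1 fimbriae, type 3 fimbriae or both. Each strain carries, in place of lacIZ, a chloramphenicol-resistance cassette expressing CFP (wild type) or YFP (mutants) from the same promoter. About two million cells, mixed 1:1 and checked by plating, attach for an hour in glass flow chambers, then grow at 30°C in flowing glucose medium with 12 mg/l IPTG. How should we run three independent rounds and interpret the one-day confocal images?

I first want to know whether anything makes color a poor measure of abundance. The IPTG is about 50 µM, continuously replenished and not metabolized. With lacI deleted in both competitors, expression should depend little on it anyway. Both also carry the same deletion and resistance marker, so those costs should largely cancel.

Next I wonder about space and oxygen. Assuming a typical 4 by 40 mm channel, two million cells would cover only a few percent of the glass even if all attached, so neither strain is crowded out initially. Doubling roughly every hour or two leaves ample time for microcolonies by day one. A typical flow of 3 ml/h supplies roughly 0.7 µmol of oxygen per hour, enough for around a hundred million actively respiring cells. Downstream regions could therefore become oxygen-limited, but fluorophore maturation needs little oxygen, and I would expect young, upstream colonies to remain visible.

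CFP and YFP do differ in brightness and attenuation with depth. That could mimic a modest advantage, though hardly near-exclusion, and a wild-type CFP against wild-type YFP mixture would measure the bias.

I would run each round from fresh, separate cultures, with all three competitions and that control in parallel channels, plating every inoculum. I would set thresholds and bleed-through using single-color samples, image just after flow starts, and collect about six stacks at preset upstream positions at one day. For each round, I would divide the mutant-to-wild-type biovolume ratio by the input ratio and compare it with the control. I expect the type 1 mutant to stay near parity, since glass offers no mannose receptors, and the type 3 and double mutants to be strongly outnumbered. That would show that type 3 fimbriae aid competitive biofilm formation here, with the early images separating attachment from later accumulation. Parity would mean no competitive defect, although wild-type neighbors could be helping to retain a mutant.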